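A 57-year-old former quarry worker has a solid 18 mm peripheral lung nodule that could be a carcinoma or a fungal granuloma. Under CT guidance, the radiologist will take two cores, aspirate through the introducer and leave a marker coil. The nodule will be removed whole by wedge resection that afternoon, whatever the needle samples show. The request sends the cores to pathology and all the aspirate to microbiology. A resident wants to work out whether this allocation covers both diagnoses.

Sending cores to pathology and all the aspirate to microbiology ordinarily has one weakness: if the cores miss a cancer, any tumor cells in the syringe go unseen. Whether that matters here follows from what tissue reaches the microscope.

Let c be the probability that cores miss an existing cancer. Let b be the probability that a cell block, made from formalin-fixed aspirate, catches such a miss. When needle samples are the only tissue available, the block adds c × b to the detection rate. That gain is why it is normally worth making.

Now add another specimen. Let w be the probability that it also misses a cancer that the cores missed and the block would have caught. The block's contribution becomes c × b × w.

For this patient, the other specimen is the entire nodule, removed the same day regardless of the needle results. The pathologist can examine all the tissue that the cores bypassed. Thus w is close to zero, and so is the gain. A routinely processed paraffin block would not be ready before the operation either. The proposed allocation is right.

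1. Fix both cores in 10% formalin and ask for fungal and acid-fast stains.
2. With the gun removed, attach a 10 mL syringe to the introducer and aspirate before placing the coil.
3. Send everything in the syringe, unfixed, for fungal and mycobacterial culture. Include tuberculosis PCR, given his likely silica exposure, and bacterial cultures if indicated.
4. Confirm that the wedge contains both the coil and the nodule. Coordinate with pathology to keep a sterile piece for culture before fixation.
5. Settle the cancer question on the resected nodule, even if a culture turns positive, because tumor and infection can coexist.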